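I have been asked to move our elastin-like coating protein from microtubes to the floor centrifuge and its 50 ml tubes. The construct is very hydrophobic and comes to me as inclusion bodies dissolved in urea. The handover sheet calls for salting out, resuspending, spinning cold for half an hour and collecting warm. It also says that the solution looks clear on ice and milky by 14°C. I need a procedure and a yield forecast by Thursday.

If it is milky by 14°C, it may already be starting to aggregate at 4°C. Clarity on ice doesn't exclude that. I also shouldn't write the batch off from an average hydrophobicity value, because the transition is gradual and most protein can stay suspended near its start. The half-hour spin is my main concern, since extra time probably sends more early aggregates into the waste.

Keeping the urea is tempting, but 4 M can push the transition past 50°C and defeat the warm collection. I will work on spin time first.

1. I will locate the start and end of aggregation in water by dynamic light scattering, at working concentration, in 2°C steps from 0°C. Sizes will serve only as trends.
2. I will leave the urea behind by precipitating with the least ammonium sulfate that works, trying 0.4 M, then resuspend in 7.5 ml of cold water per gram of pellet.
3. I will spin portions at 4°C and 17,000 g for 2, 5, 10, 20 and 30 minutes, taking their temperatures afterward. I must use the real tubes and fill volume, because path length and ramp time differ in this rotor.
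4. From gel densitometry corrected for dilution and volume, I will calculate target protein loss as pellet ÷ (pellet + supernatant).
5. I will adopt the shortest run that clears contaminants and forecast supernatant mass as input × (1 − loss).
6. I will leave that supernatant at room temperature for 30 minutes, spin for 20 minutes at 25°C, and check the redissolved pellet by gel and A260/A280.

For Thursday, I will pencil in four-fifths surviving a brief cold spin and two-thirds surviving the long one. Those guides come from a single construct, so my own measurements will replace them.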